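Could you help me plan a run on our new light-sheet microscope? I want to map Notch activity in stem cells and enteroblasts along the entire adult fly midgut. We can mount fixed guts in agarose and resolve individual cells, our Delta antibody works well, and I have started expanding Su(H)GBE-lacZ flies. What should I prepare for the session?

Expand E(spl)mβ-lacZ flies instead. Stem cells have low baseline Notch activity that Su(H)GBE-lacZ leaves at background, so their map would mostly show noise. The mβ reporter generally labels them faintly and enteroblasts strongly.

Stain for Delta, β-galactosidase and DNA. Measure small Delta-positive stem cells and their Delta-negative progenitor neighbours, subtracting the median of matching reporter-free cells in each region. Also image reporter guts with adult-restricted Notch RNAi, where the stem cell signal should approach background. Interpret the map qualitatively, because brightness is not established as proportional to activity.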